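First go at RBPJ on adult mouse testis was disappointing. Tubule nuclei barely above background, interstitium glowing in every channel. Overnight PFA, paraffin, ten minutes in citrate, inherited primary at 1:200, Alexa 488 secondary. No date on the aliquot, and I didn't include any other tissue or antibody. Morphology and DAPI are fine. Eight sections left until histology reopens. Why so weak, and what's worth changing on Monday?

My best bet is insufficient retrieval, with a tired primary next. The interstitial glow is probably Leydig cell autofluorescence.

On Monday, use three sections. Retrieve two in Tris-EDTA, pH 9, for 20 minutes at 95 to 98°C, and one in citrate for 20 minutes. Omit primary from one pH 9 section. Give the others RBPJ at 1:100 overnight at 4°C, preferably from a proven aliquot. Switch to Alexa 647 and quench with TrueBlack if available.

Add a known positive tissue, plus a Sertoli marker such as SOX9 or GATA4 from another host. Sertoli nuclei should show RBPJ. If the marker works but RBPJ fails in both tissues, replace the primary before using your last five sections. If yours is clone T6709, it can miss RBPJ where Notch activity is low. That may not hold in testis, so check against a total-RBPJ antibody such as D10A4. If glow still dominates, switch to polymer HRP with DAB.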